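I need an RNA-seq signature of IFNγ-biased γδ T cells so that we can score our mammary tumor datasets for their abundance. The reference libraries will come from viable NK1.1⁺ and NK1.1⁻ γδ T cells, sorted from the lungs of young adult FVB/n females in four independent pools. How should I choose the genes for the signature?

Fix the reference population before choosing genes, or your score will probably track IL-17-biased cells. NK1.1 preferentially stains that CD27⁻ subset in FVB/n lung, although it favors CD27⁺, IFNγ-biased cells in C57BL/6J.

Stimulate a spare pool and stain both markers together with IFNγ and IL-17A. Relative to total γδ T cells, CD27⁺ cells should be richer in IFNγ producers and poorer in IL-17A producers. How pure or complete that sort would be remains undetermined. If the pilot confirms enrichment, try CD27⁺ versus CD27⁻ libraries, ignoring NK1.1, and select genes from that contrast.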